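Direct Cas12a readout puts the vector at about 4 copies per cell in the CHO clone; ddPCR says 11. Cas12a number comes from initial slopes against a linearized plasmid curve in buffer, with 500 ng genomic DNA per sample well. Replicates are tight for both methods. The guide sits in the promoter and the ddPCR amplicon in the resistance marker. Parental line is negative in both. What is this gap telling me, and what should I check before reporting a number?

My best bet is that Cas12a is undercounting, because 500 ng of genomic DNA can slow the reaction relative to standards in buffer. The enzyme pauses wherever a PAM adjoins a partial match. Tight replicates won't reveal that bias. I'd check in this order:

1. Remake the curve in 500 ng parental DNA, and spike known plasmid into the clone. Recovery near 35 to 40% against the buffer curve would explain the gap. The slowdown varies by guide, so if it costs too much signal, try one whose first eight spacer bases are purine-rich and low in GC.
2. Check the copy arithmetic. Requantify plasmid and genomic DNA by fluorometry, and confirm the ddPCR reference's copy number, since CHO is aneuploid. Digest the DNA to separate tandem copies.
3. If the gap survives, run ddPCR on the promoter and transgene. Truncated integrations could really leave 11 markers and four promoters.

If the corrected assays agree, report the ddPCR value. Otherwise, report each element separately, using targeted long reads if the structure matters.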